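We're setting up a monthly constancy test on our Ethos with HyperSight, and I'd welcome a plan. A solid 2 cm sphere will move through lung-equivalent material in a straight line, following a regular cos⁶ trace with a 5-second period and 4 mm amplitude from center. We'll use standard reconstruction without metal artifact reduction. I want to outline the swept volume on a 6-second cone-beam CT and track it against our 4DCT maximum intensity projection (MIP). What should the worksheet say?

Your planned scan suits this test. Fast imaging runs into trouble when exhale-weighted motion is large. For this sphere and scanner, the outline collapses toward the sphere's own size between 10 and 15 mm amplitude, and a scan of about 60 seconds is then needed.

Your amplitude is only 4 mm. With this setup, the fast scan matches the MIP volume for regular, straight-line motion up to 10 mm at periods of 4–6 seconds, with metal artifact reduction off. You are well within those conditions, so the worksheet can be short.

1. Start the trace and acquire the 6-second scan.
2. Register it to the 4DCT on the phantom body.
3. Apply a −600 HU threshold, and edit at level −375 HU and width 625 HU.
4. Record the volume and its ratio to the MIP volume. The outline should be about 28 mm long, from the 20 mm diameter plus 8 mm of travel.

Use the fast scan each month, and judge the ratio against your normal constancy tolerance.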